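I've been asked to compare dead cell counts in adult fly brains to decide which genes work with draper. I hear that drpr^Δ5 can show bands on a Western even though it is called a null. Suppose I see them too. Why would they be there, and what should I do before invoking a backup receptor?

Δ5 heads do give bands matching Drpr-II and Drpr-III, although the brains stain blank. The deletion takes the promoter and spares the coding sequence, so these could be real isoforms. They could also be antibody cross-reaction. I can't call Δ5 weak, since its brain defects are strong, and CR1 can't settle things because it keeps short isoforms itself.

I'll blot heads with 5D14 at 1:500, then compare wild type, homozygotes and Δ5 over a deficiency. If the deficiency raises counts, I'll try a coding-region deletion, confirm protein loss, and score it first.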